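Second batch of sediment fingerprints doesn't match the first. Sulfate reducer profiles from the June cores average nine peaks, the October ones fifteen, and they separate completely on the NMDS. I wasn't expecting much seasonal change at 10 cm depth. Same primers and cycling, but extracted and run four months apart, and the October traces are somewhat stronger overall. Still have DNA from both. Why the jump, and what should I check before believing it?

The likeliest cause is that stronger October traces lift minor peaks above your detection threshold. Extraction or run differences come next, then real seasonal change.

First, standardise all profiles to the lowest acceptable total fluorescence, drop peaks that then fall below threshold, and bin both batches together, since slight sizing drift can split shared peaks. Repeat the NMDS using Bray-Curtis on relative areas.

Then amplify both DNA sets together, with equal template, one master mix and a blank, and run them intermixed on one plate. Include tenfold dilutions to check for humic inhibition in June.

If the gap disappears, it was technical. If it persists, extraction is still confounded with season, so re-extract any frozen sediment side by side. Failing that, freeze next year's cores and process them together.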